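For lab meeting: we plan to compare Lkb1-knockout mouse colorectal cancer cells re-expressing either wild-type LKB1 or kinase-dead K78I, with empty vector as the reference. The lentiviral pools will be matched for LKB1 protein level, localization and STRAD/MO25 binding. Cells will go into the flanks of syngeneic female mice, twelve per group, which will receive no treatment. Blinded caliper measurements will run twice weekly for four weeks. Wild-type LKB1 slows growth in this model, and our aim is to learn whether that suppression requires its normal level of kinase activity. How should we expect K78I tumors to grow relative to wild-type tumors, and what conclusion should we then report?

Lysine 78 helps position ATP in the LKB1 active site, so K78I should severely impair phosphorylation of AMPK and related kinases, including the SIKs and MARKs. Since most known tumor suppression by LKB1 runs through these substrates, K78I tumors should grow faster than wild-type tumors, probably at about the empty-vector rate.

That result would mislead if the mutant failed for a reason other than lost catalysis, such as instability, mislocalization or inability to form its complex. Matching protein level, localization and STRAD/MO25 binding addresses each of these. Dominant-negative interference with endogenous LKB1 is excluded by the knockout background, and using pools averages over integration sites and clonal quirks.

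The immune system could also distinguish the groups, since the hosts are immunocompetent. However, vector antigens are shared, and the two LKB1 proteins differ by one residue. A new epitope at that position is unlikely and would tend to slow K78I tumors, so it could hardly produce the predicted loss of suppression. Selection against LKB1 expression during growth would likewise narrow the difference, and wild-type suppression is already known to be detectable in this model.

Residual activity in K78I would matter for a claim that catalysis is entirely dispensable. The question, though, is whether the normal level is required, and a severely impaired mutant tests that. Twelve mice per group with blinded, repeated measurements is a reasonable design for separating a substantial loss of suppression from its retention.

None of these risks is serious enough to change the experiment, so it should go ahead as planned. If K78I tumors outgrow wild-type tumors and track empty vector, the report should state that suppression of flank tumor growth in this model requires normal LKB1 kinase activity. Intermediate growth would mean that full suppression requires it, while suppression convincingly matching wild type would mean that normal activity is unnecessary.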